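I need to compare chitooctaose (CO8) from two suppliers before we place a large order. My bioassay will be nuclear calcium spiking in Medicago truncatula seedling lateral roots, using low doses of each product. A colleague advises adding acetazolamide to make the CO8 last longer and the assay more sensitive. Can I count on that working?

Yes, in these roots it does both. Without it, roughly half your CO8 will be gone within 10 minutes. Soak the roots in 1 mM acetazolamide for 30 minutes and maintain that concentration during exposure. Spiking will begin earlier and need less CO8, though some CO8 will still be lost. Whether the gain comes from spared CO8 or from a more responsive root remains unsettled. Test each supplier's product with the drug and with 0.1% DMSO, keeping solvent equal, and compare the products by starting dose within each condition.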